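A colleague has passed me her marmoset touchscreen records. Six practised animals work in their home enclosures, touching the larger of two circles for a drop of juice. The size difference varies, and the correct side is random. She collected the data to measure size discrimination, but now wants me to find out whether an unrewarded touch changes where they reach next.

In a skilled animal, errors come disproportionately from moments when it stops using the stimulus and favours one side. Mixed with attentive trials, these can disguise switching after failure as repetition. My central analysis must therefore separate the two.

I'll fit each marmoset with a hidden Markov model whose states are logistic regressions on size difference and bias (a GLM-HMM). After multiple initialisations, prediction of unseen sessions will decide between one and four states or anything intermediate. Engaged means a steep psychometric curve, with membership initially requiring 0.8 posterior probability.

For engaged, disengaged and pooled trials, I'll regress rightward choice logistically on session, size difference and seven preceding choices, signed ±1 and entered separately by outcome. Lags come from the uncut sequence. Negative error coefficients indicate switching.

Two symptoms should vanish from the engaged set: error coefficients remaining positive far back, and repetition strengthening through strings of failures.

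I can't assume a reversal known from one task applies to marmosets. Any switching must exceed what this same pipeline extracts from simulated animals that change state but ignore history.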